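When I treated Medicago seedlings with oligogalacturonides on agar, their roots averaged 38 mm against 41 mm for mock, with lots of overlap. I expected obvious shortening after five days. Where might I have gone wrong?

You may have done nothing wrong. Oligogalacturonides (OGs) are generally much weaker growth inhibitors than peptides like flg22, so a 7% difference could be a small real effect or noise. I wouldn't count on obvious shortening in Medicago.

If you are missing a larger effect, exposure is the likeliest reason. Roots on agar have limited contact, and OGs can bind calcium in the medium. Try liquid culture at 0, 50, 200 and 500 µg/mL, refreshed every two days. Next comes the preparation, since chains of about 10 to 15 residues are usually the most active. Check the size range, filter sterilise rather than autoclave, and match the pH to the mock. Finally, uneven germination can bury a modest effect, so start with matched radicles and measure only new growth on 20 to 30 seedlings per treatment across several vessels.

If your medium contains sucrose, include a mock and OG pair without it. Sucrose can mask flg22 growth inhibition in poppy, though that may not carry over to OGs or Medicago.

Before repeating, treat roots in liquid with 100 µg/mL for an hour and run qPCR for defence genes such as PAL and chalcone synthase, with chitin oligomers as a positive control. Rest the seedlings overnight first, because handling induces these genes. If only chitin works, replace the OG batch. If the OGs induce the genes but roots still grow normally, length is simply a poor readout here, and I'd use expression or ROS instead.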